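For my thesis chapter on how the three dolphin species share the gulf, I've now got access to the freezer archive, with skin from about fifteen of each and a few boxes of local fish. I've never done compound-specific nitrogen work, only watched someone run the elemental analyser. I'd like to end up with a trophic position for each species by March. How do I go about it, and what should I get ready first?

Send the samples to an amino acid δ15N facility, since learning the method by March is risky. Book now, as queues can take months, and check permits for transferring dolphin tissue.

Meanwhile, list each animal's date, location, size and decomposition state. Choose all 45 skins if affordable, plus about five each of three or four prey species. Remove blubber, freeze-dry and grind the skin and fish muscle. Around 5 to 10 mg dry is usually plenty, but confirm this and ask about lipid extraction. Run bulk carbon and nitrogen too, which helps show habitat partitioning and gives you a fallback chapter.

Request all measurable amino acids, including proline, and calculate trophic position from glutamic acid and phenylalanine. The standard equation underestimates dolphins, so for them also try a published cetacean calibration or proline: TP = 1 + (Pro − Phe − 3.1)/4.5. Proline's reliability varies between labs and it can misrank species, so check each against its known diet (one plus the diet-weighted prey position) before interpreting differences. Clustering the amino acid profiles may show finer partitioning.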